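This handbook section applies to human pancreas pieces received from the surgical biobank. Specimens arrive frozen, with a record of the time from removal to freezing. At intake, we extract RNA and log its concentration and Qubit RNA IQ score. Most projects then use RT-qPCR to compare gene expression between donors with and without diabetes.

1. Hold every extract as unconfirmed, whatever its IQ. Acinar tissue is full of RNase, and heavily damaged RNA can score well while amplifying poorly. We likewise presume that neonatal pig islets are degraded on culture days 0 and 1.
2. Measure the RNA integrity number (RIN) by Bioanalyzer or TapeStation before making cDNA. This step matters most, because size separation exposes fragmentation that dyes can miss. If neither instrument is available, require crisp, unsmeared 28S and 18S bands on a denaturing gel.
3. Accept RIN of at least 7, use 5 to 7 cautiously, and set aside lower values. These limits are conventions, so verify them by plotting raw reference-gene Ct against RIN at equal input.
4. Confirm that the donor groups have similar RIN. Uneven damage can imitate a disease effect, even after normalization.
5. Allow IQ-only screening only after it has tracked RIN and Ct in our specimens, from intact to severely degraded. The concern rests on limited pig islet evidence, and agreement among good extracts cannot show that IQ catches bad ones.
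6. Report RIN and exclusions by group, so that readers can judge the comparison.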